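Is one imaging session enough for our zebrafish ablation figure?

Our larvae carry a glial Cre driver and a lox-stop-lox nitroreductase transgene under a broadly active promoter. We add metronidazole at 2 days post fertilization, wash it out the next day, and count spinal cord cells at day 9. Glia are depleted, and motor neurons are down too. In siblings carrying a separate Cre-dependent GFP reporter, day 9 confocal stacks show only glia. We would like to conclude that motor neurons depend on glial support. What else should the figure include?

Image untreated reporter siblings on days 2 and 3, when the drug would be present, and look closely at the motor neurons. Count even dim label as a sign that they could be killed directly. Although Cre alters the DNA permanently, visible GFP need not last, and a separate reporter does not measure nitroreductase. A neuron that is dark on day 9 may have been vulnerable a week earlier.

Next, fix larvae daily from treatment through day 9 and score TUNEL staining and phagocyte accumulation. A wave of death can start late and be cleared before your last sample.

Express each population as 100 × ablated count / control count, with drug-treated Cre-negative siblings as controls. Demonstrate specificity using cells that were unlabeled during exposure.

If motor neurons were labeled early, remove the glia by a route independent of this driver and see whether the neurons still disappear. The evidence for fading label comes from a mouse line, so only your own early images can show whether it happens in these fish.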